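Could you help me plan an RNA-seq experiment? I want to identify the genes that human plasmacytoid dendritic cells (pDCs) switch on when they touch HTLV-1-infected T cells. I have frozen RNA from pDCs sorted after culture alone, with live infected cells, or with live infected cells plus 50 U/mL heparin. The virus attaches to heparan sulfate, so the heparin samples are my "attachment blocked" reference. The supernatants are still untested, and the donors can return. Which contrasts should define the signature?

Relabel the heparin samples before building any contrasts, because they may be your most stimulated group. Infected cells hold HTLV-1 in a surface matrix called viral biofilm. Embedded virions are probably shielded from competition, while heparin's long, charged chains may bridge the matrix and the pDC. Expect more contacts and more interferon. Subtracting these samples as background could make induced genes look repressed.

The evidence for this direction is limited and bridging is inferred, so check your own cultures first.

1. Assay the saved supernatants for type I interferon, comparing within donors.
2. With fresh pDCs, confirm contact dependence using infected-cell supernatant and a 0.4 µm transwell. Test a soluble TLR7 agonist with and without heparin to check responsiveness.
3. Co-culture about 20,000 cells of each type across a heparin titration, using one infected line. Measure interferon at 20–24 hours.
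4. Run parallel low-adherence wells with fluorescent infected cells. At 4–5 hours, harvest gently, fix, stain for CD123 and acquire about 8,000 events by imaging flow cytometry, verifying pairs by eye.
5. Calculate conjugates / (conjugates + single pDCs + single infected cells), holding the input ratio constant.
6. Repeat the stimulation with biofilm isolated without heparin. An increase on adding heparin means cell pairing cannot explain everything.
7. Include the envelope's receptor-binding domain as an inhibition control. Measure transmission to reporter T cells separately, since it can stay level while sensing rises.

Then define the signature by contrasting direct co-culture with transwell culture, including donor in the model. Use the receptor-binding domain condition, once you have confirmed that it inhibits, to ask which genes depend on receptor engagement. Analyze heparin as a treatment in its own right, with a control of pDCs plus heparin alone. More conjugates and interferon with an unchanged agonist response would support interpreting it as increased adhesion.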